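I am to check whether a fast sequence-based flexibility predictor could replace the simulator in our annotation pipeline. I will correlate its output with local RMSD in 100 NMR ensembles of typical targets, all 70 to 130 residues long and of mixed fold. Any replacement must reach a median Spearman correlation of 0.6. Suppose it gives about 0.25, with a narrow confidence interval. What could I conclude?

This score pools classes with different averages, so some of it may come just from distinguishing them. Loops vary more than helices and strands, and any loop detector earns a positive correlation. To claim real skill, I would have to show a gain over ranking predicted coil above strand above helix.

But my question is whether the tool reaches 0.6, and it would be falling far short with that easy credit already included. Whether loops explain all of the 0.25 or none of it, the decision is the same, and no baseline comparison could rescue it.

The plain correlations are enough. I would report the median with its interval, conclude that the predictor misses our requirement, and keep the simulator.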